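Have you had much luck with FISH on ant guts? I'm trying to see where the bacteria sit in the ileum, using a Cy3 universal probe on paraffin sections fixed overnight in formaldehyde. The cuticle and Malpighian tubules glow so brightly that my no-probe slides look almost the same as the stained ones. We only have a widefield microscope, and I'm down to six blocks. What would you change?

I would switch the probe to a far-red dye such as Cy5 or Alexa Fluor 647. Cuticle and Malpighian tubules fluoresce strongly in the green and Cy3 channels, and usually much less in far-red. Widefield is fine, provided you have a Cy5 filter set, a lamp that excites it and a camera sensitive to it. Before ordering, photograph an existing no-probe slide in that channel to see what you would gain.

Weak hybridisation could also be contributing. Test your probe on a fixed E. coli smear, which costs no tissue. For EUB338, start with 5 ng/µl probe in 0.9 M NaCl, 20 mM Tris, 0.01% SDS and 20 to 35% formamide for three hours at 46°C, then wash for 15 minutes at 48°C in matching buffer. A dim smear points to the probe, buffer or optics. If it is bright but the sections are not, dewax in fresh xylene and try 1 to 5 mg/ml lysozyme for 10 to 20 minutes at 37°C, especially for Gram-positives.

Optimise on one block, cutting 4 to 5 µm sections, and save the other five. Check with DAPI under oil that the ileum actually contains bacteria, since some ants carry very few. Compare universal probe, NON338 and no probe on neighbouring sections at identical exposures. Also photograph the empty green channel, because autofluorescence generally appears in several channels and gives you a useful anatomical outline.

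If background persists, try fresh 0.1% sodium borohydride in PBS for three ten-minute treatments before hybridising. It reduces fixation-induced glow, though it does little for cuticle, and you will need adhesive slides because the bubbles lift sections. My fallback would be CARD-FISH with a far-red tyramide, quenching endogenous peroxidase first, for a much brighter signal.

For any new ants, dissect out the gut, remove the tubules and fix for only two to four hours in fresh 4% formaldehyde at 4°C.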